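It is easy to dismiss an antibiotic when a bacterium lacking the first gene for making it still protects plant roots. Yet the remaining enzymes can complete the antibiotic from a precursor, probably available from the soil, plant or nearby microbes.

A nematode neuron can be dismissed just as hastily. Silencing it alone leaves odour learning intact, whereas silencing it within a larger group almost eliminates learning, probably because its partners can no longer cover for it.

Both tests close one path and record a result that another may deliver. Our facility asks users to keep this in mind for requests like the following.

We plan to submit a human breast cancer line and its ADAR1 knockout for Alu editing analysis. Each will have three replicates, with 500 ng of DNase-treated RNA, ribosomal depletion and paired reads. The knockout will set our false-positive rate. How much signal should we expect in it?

Only one enzyme is removed here, and reads cannot show which enzyme edited them, so a second could sustain the signal. ADAR1 matches the deleted gene or silenced neuron, and ADAR2 the bypass, although it needs no outside supply. Counting its products as errors would inflate your false-positive rate.

Do not count on an editing-free sample. Even outside neural cells, nearly half of clustered Alu editing can remain, across most edited transcripts and mainly in the introns that your libraries retain. Experience elsewhere is mixed, so please measure this by also submitting an ADAR1/ADAR2 double knockout. We will accept clusters that decline there by 85% or more, mark unchanged ones false, and use your single knockout to report ADAR1 dependence separately for introns and untranslated regions.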